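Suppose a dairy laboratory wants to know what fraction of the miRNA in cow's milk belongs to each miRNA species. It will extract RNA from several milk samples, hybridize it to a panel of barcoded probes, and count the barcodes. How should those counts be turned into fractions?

A count equals abundance times probe response. If a target barely registers, the total S omits its rightful count T, and every other share is inflated by (S + T)/S. Retesting high counts says nothing about T. Such a gap is known for miR-124 on the nCounter human v1 kit, in one iPS line early in Neurogenin induction, which makes milk worth checking.

Targets must therefore come from biology. Run qPCR on the same RNA for expected milk miRNAs with absent or background counts, including controls without reverse transcriptase. Add at least two anchors, which are miRNAs both platforms measure well.

Now assume that each cycle doubles the product and that assays respond alike. The target-to-anchor ratio is then 2^(anchor Cq − target Cq). Assume also that anchor probes respond comparably. With A as the anchor's positive-control-normalized count,

T = A × 2^(anchor Cq − target Cq).

Average T across anchors and report the range. Matching fold changes cannot establish equal responses, because constant bias cancels, so calibrate the ratios against synthetic RNA curves. Then divide every count by S + T, and label T as a qPCR-derived estimate.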